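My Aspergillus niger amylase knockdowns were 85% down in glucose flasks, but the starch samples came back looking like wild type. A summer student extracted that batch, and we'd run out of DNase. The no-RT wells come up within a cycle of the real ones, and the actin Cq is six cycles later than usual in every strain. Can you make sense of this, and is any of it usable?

Your starch qPCR is mostly measuring genomic DNA. A no-RT signal within one cycle means that DNA supplies about half or more of the template, and every strain carries the same amylase genes, so they all look like wild type. Actin coming up six cycles late suggests roughly 60-fold less template as well, pointing to degraded RNA, low yield or inhibition, perhaps from starch carryover.

Those numbers can't be used or rescued by subtraction, and they say nothing about whether silencing held. The glucose result stands if its no-RT controls were clean.

The RNA may be salvageable, so run some on a gel. If the ribosomal bands are sharp, treat with DNase, clean it up and repeat the RT. Try a tenfold dilution of the RNA too, since a shift well under 3.3 cycles indicates inhibition. If the RNA is smeared or faint, extract again from frozen mycelium or fresh flasks, rinsing off the starch and grinding in liquid nitrogen. Look for actin at its usual Cq and no-RT wells at least five, preferably ten, cycles later. Primers spanning an exon junction, outside the silencing fragment, add protection.

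Starch strongly induces amylases, so knockdown really could be weaker there. Assay any saved supernatant for activity per unit biomass, using an alpha-amylase-specific substrate if that is your target, because glucoamylase can mask the drop.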